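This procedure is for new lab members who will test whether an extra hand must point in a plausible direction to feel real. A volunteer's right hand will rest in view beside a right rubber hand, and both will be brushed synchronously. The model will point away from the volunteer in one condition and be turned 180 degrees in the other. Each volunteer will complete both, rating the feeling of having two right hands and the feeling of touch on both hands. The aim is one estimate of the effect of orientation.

Most people would begin by averaging the two ratings into an illusion score, and that is the right choice here. The average causes trouble when a left rubber hand is substituted for a right one, because ownership falls while touch ratings stay high, diluting the difference. This procedure uses the same right hand turned through 180 degrees, and the pooled score detects the illusion against that control.

1. Record the two-item mean as the primary outcome before testing. Fixing the score in advance prevents the results from influencing your choice of analysis.

2. Mark the model's position beside the real hand, and use it in both orientations. This keeps a change in distance from being mistaken for an effect of rotation.

3. Assign half the volunteers to start with the rotated hand. Balancing the order spreads practice and fatigue across the conditions.

4. Brush corresponding parts of the two hands together, at the same pace and for the same duration in each condition. Timing affects the illusion, so it must stay constant while orientation changes.

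5. Collect both ratings immediately after each block, on the same scale. The experience is then fresh, and the ratings can be averaged without rescaling.

6. Calculate (ownership rating + touch rating)/2 for each volunteer in each condition. This gives the single measure of the illusion that the comparison needs.

7. Subtract each volunteer's rotated score from their aligned score. Working with these differences removes each person's general tendency to rate high or low.

8. Test the mean difference against zero with a paired t test, and calculate its 95% confidence interval to show the precision. Report that difference as the orientation effect, and if the interval lies above zero, conclude that turning the hand around weakens the illusion.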